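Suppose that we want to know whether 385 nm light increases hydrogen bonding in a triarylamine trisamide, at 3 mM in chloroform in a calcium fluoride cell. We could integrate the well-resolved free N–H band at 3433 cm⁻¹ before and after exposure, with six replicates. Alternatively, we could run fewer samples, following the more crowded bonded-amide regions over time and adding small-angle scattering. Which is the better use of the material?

The first design converts one overall signal into the amount of one species. Whenever something else contributes, that amount comes out too high, and the contributor need not be abundant. When virus-like particles are chemically dyed, for example, a minority of contaminating cell vesicles can take nearly all the dye, so a bright preparation says little about the intended particles.

Here the influential minority is made by the lamp. Light oxidises a few percent of the triarylamine to radical cations, which change the spectra of several times their number of molecules, apparently through mixed-valence association. Free N–H absorbance can therefore fall with little new stacking. Six replicates would give a precise overestimate, which deducting the radical fraction would not repair.

Choose the second design, and include a dark sample with the same age and temperature history. Look for growth beyond that control at 3290 and 1655 cm⁻¹, where ordinary stacks absorb. A shift to lower wavenumber is not enough, since oxidised species absorb near 3200 and 1566 cm⁻¹. Collect the scattering promptly, and require it to agree before claiming assembly. Quote any bonding calculated from the irradiated free N–H band as "at most" that percentage.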